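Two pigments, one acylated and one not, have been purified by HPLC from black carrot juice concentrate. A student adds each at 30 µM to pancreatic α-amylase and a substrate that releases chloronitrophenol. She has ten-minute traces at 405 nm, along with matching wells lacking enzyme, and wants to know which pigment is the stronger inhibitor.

Confirm any null by single-injection calorimetry before ranking. Black carrot isolates can inflate apparent chloronitrophenol release, hiding inhibition despite enzyme-free blanks.

Heat bypasses color. Each mole hydrolyzed contributes equal heat, so cumulative heat Q over total heat Qtot is the fraction consumed. Starting from substrate concentration S0, S = S0 × (1 − Q/Qtot). Differentiating gives the rate v = S0 × P/Qtot, where P is baseline-corrected power.

Inject enzyme into 1 mM substrate with and without 30 µM pigment, record to completion, and compare v at equal S. Laboratories' findings differ, so check whether your two readouts agree.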